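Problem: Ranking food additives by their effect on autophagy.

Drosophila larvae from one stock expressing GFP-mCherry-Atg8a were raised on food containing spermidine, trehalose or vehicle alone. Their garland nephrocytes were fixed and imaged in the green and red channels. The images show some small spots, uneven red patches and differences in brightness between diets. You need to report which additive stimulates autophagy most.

A quick spot count could award first place to an inhibitor. Garland nephrocytes appear to digest this reporter so quickly that large, scorable autophagosomes are not seen. Stimulating autophagy dims the cells, while blocking it leaves more reporter to cross your threshold. Red-only area and red/green ratios are also unsafe, because mCherry is irregular here, possibly through aggregation of the cleaved tag.

Remedy: Measure GFP across the whole cell, and score a decrease as more autophagy.

1. Match the driver, temperature and number of UAS transgenes so that reporter production is comparable.
2. On vehicle food, raise a neutral RNAi control, Tor RNAi for induction and Atg5 RNAi for blockade. Test the additives in the neutral control genotype.
3. Choose one set of imaging settings that keeps the faintest cells above background without saturating the brightest.
4. Outline cells in a consistent plane and record mean GFP minus background. Do not segment spots.
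5. Average within each larva using a fixed rule, such as its three brightest representative cells.
6. Calculate relative GFP = larval mean / mean of vehicle-fed control larvae. Values below one suggest stimulation, and values above one suggest inhibition.
7. Compare each diet with vehicle, using larvae as replicates. Begin with five to ten per group and adjust from your control effects.

Verification: Evidence for this index is limited to a few genetic manipulations, and laboratories report mixed results. Confirm that Tor RNAi dims your cells and Atg5 RNAi brightens them before applying it to diets.

An additive could also alter protein synthesis or cell size. For a promising one, check that plain GFP under the same driver is unchanged, that Atg5 knockdown restores the signal, and that electron microscopy shows autophagic vesicles. Report a relative ranking, since the values are not degradation rates.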